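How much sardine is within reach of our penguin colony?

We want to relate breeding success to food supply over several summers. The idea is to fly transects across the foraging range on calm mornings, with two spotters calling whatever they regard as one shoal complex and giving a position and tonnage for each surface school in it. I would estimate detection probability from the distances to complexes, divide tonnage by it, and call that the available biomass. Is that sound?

Your spotters get to decide where one complex stops and another starts. With tuna recorded that way, sightings dwindle in number and grow in size away from the track, yet total schools and tonnage remain roughly constant. Sardines may or may not follow suit, so check before dividing. Applying an unwarranted probability of 0.8 would raise your tonnage by a quarter.

Bin schools by their own distances into bands of equal width. Graph summed schools and tonnes next to the number and size of complexes, and get intervals by bootstrapping transects. Should the sums decline, truncate closer in or fit a detection model. Should the intervals exclude any substantial decline, a reasonable first choice is a strip transect over that range. Take every complex with at least one school inside, and divide their tonnes by the area of the strip. Confirm that halving the width preserves the pattern among summers, and that the share of tonnage lying outside stays similar.

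Even level sums cannot tell you how much sardine went unseen, including fish too deep for spotters but within a penguin's dive. Model breeding success against a relative index of surface sardine.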